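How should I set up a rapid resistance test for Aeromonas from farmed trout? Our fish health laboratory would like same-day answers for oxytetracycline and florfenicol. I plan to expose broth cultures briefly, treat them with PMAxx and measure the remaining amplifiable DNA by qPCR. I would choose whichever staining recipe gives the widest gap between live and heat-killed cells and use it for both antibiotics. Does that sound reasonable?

Choose the recipe using drug-exposed strains of known susceptibility, and choose it separately for each antibiotic. A wide gap between live and heat-killed cells does not show how the stain behaves after drug treatment.

The warning comes from E. coli. There, Gram-negative enhancer is tolerated by drug-free live cells, yet makes resistant cells look susceptible after ampicillin. After tetracycline, leaving it out makes susceptible cells look resistant. So ampicillin takes dye alone, and tetracycline takes dye plus enhancer. Your species and drugs differ, so run this comparison before borrowing either recipe, even for oxytetracycline.

1. For each antibiotic, select resistant and susceptible Aeromonas strains characterized by broth microdilution.
2. Incubate each with and without drug. The E. coli procedure mixes about 10^7 CFU/mL with an equal volume of drug for 30 minutes, but you will need a concentration, temperature and exposure suited to your organism.
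3. Split each suspension three ways. Give one portion 25 µM PMAxx, give another 25 µM PMAxx with 1× enhancer, and leave the third undyed.
4. Hold the portions in the dark for 10 minutes, illuminate them for 10 minutes on ice, and extract the DNA.
5. Run qPCR and calculate ΔCt = Ct with dye − Ct without dye for both recipes.
6. Keep the recipe that gives a large ΔCt only for the exposed susceptible strain. The exposed resistant strain should stay close to the unexposed live cells.

Afterward, carry both drug-exposed strains in every routine run, along with live, heat-killed and no-template controls. When any control fails, record the result as indeterminate, repeat it and confirm by microdilution. Checking the same extract with another amplification method will not help here, since any staining error is already in the template.

Issue presumptive rapid results only for an antibiotic with a recipe that passes step 6, and otherwise keep using broth microdilution.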